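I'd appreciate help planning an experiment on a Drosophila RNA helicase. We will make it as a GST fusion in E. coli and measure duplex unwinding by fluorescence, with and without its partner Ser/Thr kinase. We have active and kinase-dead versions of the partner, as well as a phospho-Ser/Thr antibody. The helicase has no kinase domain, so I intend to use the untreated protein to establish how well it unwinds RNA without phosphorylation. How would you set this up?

First find out whether the untreated helicase carries phosphate. Lacking a kinase domain is no guarantee: the plant ubiquitin ligase SINA2 has none, yet comes from E. coli with Ser/Thr phosphate that sustains much of its activity in vitro. I suspect the host's own kinases are responsible. Your helicase might be different, but your two conditions could credit unmodified protein with work that depends on phosphate.

1. Dialyze the helicase against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, checking that it stays soluble. Reserve an as-purified portion.

2. Treat a second portion with lambda phosphatase in its reaction buffer for two hours at 30 °C. Incubate a mock identically without enzyme. This pair matters most, since it separates loss of phosphate from the effects of two warm hours.

3. Remove or inhibit the phosphatase, and handle the mock the same way.

4. Incubate some stripped helicase with the kinase for one hour at 30 °C. A workable starting buffer is 50 mM HEPES-KOH pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP. Run the kinase-dead version in parallel.

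5. Bring all samples into the same assay buffer. Compare equal amounts by phospho-Ser/Thr blot, GST blot and unwinding, and check that the kinase preparation alone does not change the fluorescence.

If phospho-signal and unwinding decline after phosphatase and recover with active kinase, phosphorylation supports the activity. To argue that it is indispensable, go on to mutate candidate sites.

Keep your planned reaction of untreated helicase with kinase, too, as a protein that already carries phosphate can still gain activity. For your main question, though, look at step 2. If the phosphatase lowers signal or unwinding relative to the mock, report the dephosphorylated helicase as your baseline.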